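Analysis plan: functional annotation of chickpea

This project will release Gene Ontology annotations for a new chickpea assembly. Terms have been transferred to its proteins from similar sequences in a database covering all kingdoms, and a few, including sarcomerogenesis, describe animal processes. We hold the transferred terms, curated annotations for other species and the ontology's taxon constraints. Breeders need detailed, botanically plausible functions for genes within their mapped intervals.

The usual first move is to delete prohibited terms and everything below them. That would erase curated plant functions that descend from, or regulate, supposedly non-plant processes.

We will instead combine experimentally supported terms from all green plants with plant-restricted terms, then add ancestors. Each constraint violation will be judged on its underlying annotations, with genuine plant functions retained and ancestors recomputed after rejections. Other predictions will be provisionally reassigned to the nearest allowed ancestor on each upward path, so sarcomerogenesis yields actomyosin structure organization, among others. Originals will remain on file.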